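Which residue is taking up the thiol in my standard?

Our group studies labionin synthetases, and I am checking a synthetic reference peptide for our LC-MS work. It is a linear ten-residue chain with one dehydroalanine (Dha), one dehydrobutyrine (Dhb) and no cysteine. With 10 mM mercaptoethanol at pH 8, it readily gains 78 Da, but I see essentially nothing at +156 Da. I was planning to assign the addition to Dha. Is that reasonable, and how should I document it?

Yes, Dha is the sensible assignment. Ready labeling becomes ambiguous when Dhb sits inside a labionin ring beside the central residue, because cyclization can activate it there, probably by distortion. Your standard is linear and has no cysteine with which to form that ring. The ordinary ranking applies: Dha reacts readily, while the extra methyl group makes Dhb a much poorer Michael acceptor.

You can document it as follows.

1. Record the untreated mass and an MS/MS spectrum. Confirm that both dehydro residues are at their intended positions, with residue masses of 69.02 Da for Dha and 83.04 Da for Dhb.

2. Incubate about 10 µM peptide with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Include a tube without thiol to reveal any changes caused by the buffer alone.

3. Withdraw samples at one and five hours. Acidify them with formic acid to stop the addition, desalt them, and analyze them promptly.

4. Integrate the parent, +78.01 Da and +156.03 Da signals over the same charge states. As long as the double adduct is negligible, conversion is f = single adduct/(single adduct + parent). This assumes that the two species ionize similarly.

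5. If you want a rate, calculate k = −ln(1 − f)/t at each time and check for agreement. Sample earlier if the parent has almost vanished by the first hour.

6. Fragment the single adduct. Ions containing the Dha position should carry the extra 78.01 Da, whereas ions containing Dhb without Dha should keep their original masses.

With that localization, report a single addition at Dha. The missing second adduct is normal for linear Dhb under such gentle conditions and gives you no reason to doubt the synthesis. Your evidence that Dhb is present comes from the mass and fragments in the first step.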